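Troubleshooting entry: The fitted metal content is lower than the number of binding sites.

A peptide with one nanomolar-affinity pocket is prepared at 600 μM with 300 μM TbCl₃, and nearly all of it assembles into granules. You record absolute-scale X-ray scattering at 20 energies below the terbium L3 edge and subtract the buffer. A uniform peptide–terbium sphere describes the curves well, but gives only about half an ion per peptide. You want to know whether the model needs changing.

Keep the model. A uniform sphere overcounts binding when granules form in excess lanthanide salt, because salt accumulated inside survives background subtraction and is credited to the peptide. Such samples need a separate salt phase in the fit.

Your mixture contains one terbium for every two tight pockets, so practically none is left to accumulate as salt. Half occupancy is what you should expect. Report the fitted metal density divided by the peptide density, after confirming that this ratio times the aggregated peptide concentration does not exceed 300 μM, within error.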